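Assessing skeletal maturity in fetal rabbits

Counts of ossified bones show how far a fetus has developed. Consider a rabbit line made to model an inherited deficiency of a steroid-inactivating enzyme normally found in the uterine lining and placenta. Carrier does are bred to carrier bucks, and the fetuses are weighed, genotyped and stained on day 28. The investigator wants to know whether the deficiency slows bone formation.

Anything that shifts all fetuses in a litter equally disappears when one sibling is subtracted from another. Altered uterine hormones could therefore delay even the noncarriers unnoticed. Breed noncarrier pairs from the same colony concurrently, matching age and parity, and keep their fetuses as a separate group. Compare deficient fetuses with noncarrier siblings for the genotype effect, then those siblings with the new group for the shared effect, counting does as replicates. The sum is the total effect. Evidence comes from one mouse gene, so let that second comparison show whether rabbits behave similarly.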